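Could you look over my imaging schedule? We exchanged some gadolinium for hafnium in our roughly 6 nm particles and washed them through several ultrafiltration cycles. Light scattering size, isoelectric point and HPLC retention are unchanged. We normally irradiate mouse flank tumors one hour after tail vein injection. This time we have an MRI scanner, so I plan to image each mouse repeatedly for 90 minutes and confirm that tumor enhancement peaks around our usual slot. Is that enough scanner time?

Extend the schedule to 7 days, and choose your slot by when blood and adjacent tissue have emptied while the tumor remains loaded. Two particles can peak together although one still circulates heavily, amplifying dose in normal tissue.

Your matching assays leave that possibility open. Washing may deplete small particles, light scattering can miss 1–2 nm, and kidney filtration drops sharply around 6–8 nm. That mechanism is unproven, so test your own material.

1. Run old and new particles together by Taylor dispersion with ICP-MS, resolving fragments with a multi-Gaussian fit. Capillary radius r, mean time t and variance σ² give D = r²t/(24σ²). Thermal energy kT and viscosity η give diameter kT/(3πηD). Continue even if they agree.
2. At treatment dose, collect blood, tumor, kidney, liver, spleen and in-field tissue at 1, 4 and 24 hours and 7 days, using at least three mice per particle per time. Assay both metals.
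3. Use MRI between those points, remembering that less gadolinium per particle changes the signal.

Should the slots differ, include matched-timing groups when comparing efficacy.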